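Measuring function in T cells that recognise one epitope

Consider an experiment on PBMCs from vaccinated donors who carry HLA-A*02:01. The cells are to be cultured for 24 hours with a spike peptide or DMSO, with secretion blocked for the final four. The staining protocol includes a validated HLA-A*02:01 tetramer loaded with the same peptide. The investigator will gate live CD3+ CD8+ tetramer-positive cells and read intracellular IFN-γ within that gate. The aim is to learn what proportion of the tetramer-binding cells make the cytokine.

The first question in any cytokine assay is what identifies a cell as specific for the antigen. Often the cytokine itself is the only evidence. That reasoning breaks down after a full day with spike peptides, when most IFN-γ producers in vaccinated donors' PBMCs are bystanders, among them NK, γδ T and mucosal-associated invariant T cells. Assays that count specific cells by IFN-γ alone are therefore best stopped at eight hours.

In the present design, the tetramer supplies the evidence. Every cell in the denominator has been selected for binding the peptide-MHC complex, and IFN-γ serves only to describe what those cells are doing. Cytokine-positive cells elsewhere in the well never enter the calculation.

The standard analysis therefore applies. Divide the number of IFN-γ+ tetramer-positive events by the total number of tetramer-positive events and multiply by 100. Do the same for the DMSO well and subtract. Keep the planned incubation, and report the difference as the percentage of tetramer-binding CD8 cells that produce IFN-γ on stimulation.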